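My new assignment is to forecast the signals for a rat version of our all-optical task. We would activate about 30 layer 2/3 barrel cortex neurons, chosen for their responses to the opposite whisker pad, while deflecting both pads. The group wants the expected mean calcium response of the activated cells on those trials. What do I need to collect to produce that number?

The words "chosen for their responses" catch my eye, because selection won't make this a uniform group. In mice, roughly two-thirds of activated targets are untuned even in ensembles picked for tuning. That matters because, in mouse layer 2/3 barrel cortex, untuned and ipsilateral-preferring targets average about 0.1 ΔF/F less than their summed light and whisker responses, while contralateral-preferring targets deliver the whole sum. Adding everything would overshoot, and docking every cell by 0.1 would undershoot. Whether rats behave this way is unsettled, so I need a short pilot.

I'll interleave light alone (P), bilateral deflection alone (S), both (C), blanks and unilateral deflections. A rank-sum test between the two sides at p < 0.05 will sort the activated targets. Then I'll find D = P + S − C for each class, at our intended power and a lower one.

If rats follow mice, I'll start with P + S for well-driven contralateral targets and P + S − D for the rest, using the rat D. Untargeted responsive neighbours will get their own measured discount, and the ensemble forecast will weight each target class by its cell count.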